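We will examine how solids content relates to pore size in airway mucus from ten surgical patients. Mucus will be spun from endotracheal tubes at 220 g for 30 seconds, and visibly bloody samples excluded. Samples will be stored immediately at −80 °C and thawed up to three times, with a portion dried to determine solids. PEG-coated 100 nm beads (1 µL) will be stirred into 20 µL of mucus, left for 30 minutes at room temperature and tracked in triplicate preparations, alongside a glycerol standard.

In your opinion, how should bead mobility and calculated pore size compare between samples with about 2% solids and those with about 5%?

Going from 2% to 5% solids concentrates the network about 2.5-fold, assuming a similar mucin fraction. Mesh spacing scales roughly as concentration to the power −0.5 to −0.75, so an illustrative 300 nm pore would shrink to about 150–190 nm, close enough to your bead size to hinder motion strongly. Adding beads dilutes both samples by only 5%, preserving that contrast.

Freezing and thawing could alter the gel, which glycerol would not reveal. However, it would need to shift pore size nearly twofold, preferentially in one group, to erase the difference. That is unlikely after a few thaws from −80 °C. The slowest beads could also reach your tracking floor. A localisation error of roughly 20 nm contributes about 0.002 µm² to mean squared displacement, against about 0.02 µm² at one second even in material a thousand times as viscous as water. This should mainly affect the most tightly trapped beads.

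I would expect the 5% samples to show clearly lower mobility, roughly severalfold to tenfold, with more confined tracks and calculated pores about half to two-thirds as large. Because pore size is derived from bead displacement, those two results express the same underlying measurement.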